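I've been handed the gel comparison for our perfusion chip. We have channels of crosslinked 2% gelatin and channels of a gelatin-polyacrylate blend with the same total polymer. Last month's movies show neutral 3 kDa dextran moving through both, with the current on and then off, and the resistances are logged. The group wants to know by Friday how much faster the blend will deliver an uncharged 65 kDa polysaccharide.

Can I reuse the small dextran's ratio? Only if size affects both gels equally. Even at 2%, going this large might halve mobility in gelatin yet raise it by half in the blend, leaving my answer threefold low.

I'll run 3, 10 and 70 kDa dextrans in our perfusion medium, with three channels per gel. From the front speeds I'll calculate μ = (v_on − v_off)/E, where E is current times resistance over channel length. Friday's number will be the 70 kDa ratio. Evidence for the reversal is thin and mixed, so I need to see our own slopes.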